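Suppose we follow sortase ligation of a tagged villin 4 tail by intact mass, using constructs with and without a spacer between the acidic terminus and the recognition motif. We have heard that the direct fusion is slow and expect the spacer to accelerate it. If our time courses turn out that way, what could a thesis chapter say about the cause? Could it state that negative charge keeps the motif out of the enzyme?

Most people would first compare the curves and assign the whole difference to charge. Working through the origin of the numbers shows why that goes too far.

Each spectrum supplies a substrate signal S and a product signal P. Assuming similar responses, conversion is approximately P/(P + S). With enzyme, partner and conditions matched, a difference in conversion at 30 minutes or four hours traces to the construct. If only the spacer differs, faster ligation implicates the junction.

However, an insertion changes several things together. It moves the acidic residues away, gives the motif more room and supplies a small, flexible neighbor. All could raise P, so the ratio cannot separate them. Acidity is the probable cause, and hindered entry of the motif's leucine into the enzyme's hydrophobic pocket is one possible mechanism, but spacers may help regardless of charge.

The remedy holds either way. With SrtA7M and 200-fold triglycine at room temperature, the direct fusion is unfinished at four hours, whereas one glycine gives over 90% by then. Two repeats of four glycines and a serine give completion within half an hour.

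Write that a spacer accelerates ligation despite the tail's disorder, and that neighboring acidity probably slows the direct fusion.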